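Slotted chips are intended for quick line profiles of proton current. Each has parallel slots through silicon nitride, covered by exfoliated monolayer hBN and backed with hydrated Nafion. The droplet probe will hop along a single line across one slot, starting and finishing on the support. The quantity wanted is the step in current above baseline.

The usual baseline averages both ends of the line. However, some wrinkles joined to a slot conduct protons over the support, so an end that meets one can shrink the apparent step.

1. Trace wrinkles first, for example on an atomic force image made after coating. Include adjacent slots, because their wrinkles can reach your line.
2. Record supported peaks on slot-connected wrinkles separately, as sound chips show them. Check other supported peaks for leaks or damage.
3. Subtract only the average of flat supported points clear of wrinkles and slot edges, because these give a valid blank.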